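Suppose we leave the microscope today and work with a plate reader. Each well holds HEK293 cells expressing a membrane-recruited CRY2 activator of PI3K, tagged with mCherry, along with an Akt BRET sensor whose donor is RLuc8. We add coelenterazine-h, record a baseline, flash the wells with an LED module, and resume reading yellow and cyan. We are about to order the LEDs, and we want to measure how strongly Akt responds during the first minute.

A BRET ratio cancels only those changes that scale both channels equally. Light near 440 nm can dim RLuc8 with coelenterazine-h, taking proportionally more from cyan, and recovery takes up to about two minutes. Imagine losing a tenth of your cyan and none of your yellow. You would read an 11% response with no help from Akt. Averaging more wells won't rescue you, because every flashed well shares the error.

So resist buying LEDs to match CRY2's peak around 450 nm. Order 490 nm, add a narrow filter to remove the short-wavelength tail, and flash once for 100 ms. CRY2 still absorbs enough there to start signaling. Begin around 55 µW/cm² at the cells, and use a microscope to find the lowest dose that reliably recruits mCherry.

Then put sensor-only wells on the plate, with substrate, and flash them identically. Their ratio should hold steady. Dark wells cannot tell you this, since they never receive the light. These settings come from HeLa imaging, so let that control decide whether they suit your reader.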